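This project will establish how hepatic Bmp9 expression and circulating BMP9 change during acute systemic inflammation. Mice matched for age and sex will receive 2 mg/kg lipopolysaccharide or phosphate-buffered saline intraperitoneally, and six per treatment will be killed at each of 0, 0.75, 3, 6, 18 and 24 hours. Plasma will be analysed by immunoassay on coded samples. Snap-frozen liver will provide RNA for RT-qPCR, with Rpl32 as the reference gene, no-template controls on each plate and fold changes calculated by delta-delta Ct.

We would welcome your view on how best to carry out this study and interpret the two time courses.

Let's follow each sample from mouse to measurement. Lipopolysaccharide activates neutrophils, whose proteases can cleave BMP9, so cleavage continuing in the tube could exaggerate a fall in treated animals. That would require substantial digestion after collection, which is unlikely in promptly chilled plasma rich in antiproteases. We can use one assay-compatible anticoagulant throughout, spin quickly and freeze single-use aliquots. Spike recovery in pooled treated and control plasma will check both stability and matrix interference.

On the liver side, could we mistake a general shutdown of transcription for Bmp9 regulation? Rpl32 would not fully correct for that, since a long-lived message persists while short-lived ones decay. However, the shutdown would have to be deep and sustained to produce a severalfold fall, and at this dose the liver is vigorously transcribing acute-phase genes while turning others down. Selective reprogramming is much likelier. We should confirm that Rpl32 Ct is steady at equal RNA input, ideally alongside a second reference and a stellate cell transcript such as Lrat, since stellate cells are a major source of Bmp9.

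So we can run the study as designed. We interleave treatments at each harvest, sample the same lobe, treat RNA with DNase and check primer efficiencies. Each treated group is compared with its time-matched saline group, which accounts for injection stress and time of day, and we test treatment, time and their interaction on delta Ct values and plasma concentrations.

The likeliest pattern is an early fall in hepatic message, with plasma BMP9 declining more slowly and recovering later. That order would support reduced synthesis as a contributor. If protein falls first, we would suspect cleavage, clearance or vascular leak as well. Either way, the plasma curve describes immunoreactive BMP9, so any claim about activity needs a signalling assay.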